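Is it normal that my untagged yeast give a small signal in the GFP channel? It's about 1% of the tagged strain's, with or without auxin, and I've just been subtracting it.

Yes, that's normal. Yeast autofluoresce in the GFP channel, largely because of flavins, and a background of 1% that doesn't change with auxin is nothing to worry about. Subtracting it is the right approach, so carry on, using untagged cells grown in the same medium to a similar density and measured with the same settings.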